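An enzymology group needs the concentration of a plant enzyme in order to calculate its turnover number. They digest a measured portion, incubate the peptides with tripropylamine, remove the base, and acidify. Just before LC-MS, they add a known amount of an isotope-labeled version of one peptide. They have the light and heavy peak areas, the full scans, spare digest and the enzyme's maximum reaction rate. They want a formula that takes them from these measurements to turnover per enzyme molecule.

The formula depends on how much peptide still has its original mass when measured.

1. Let P be the peptide concentration produced by digestion. With complete digestion and recovery, and one copy per enzyme, P equals the enzyme concentration after accounting for dilution.

2. Tripropylamine can carry propionaldehyde, even when freshly purchased or distilled. The aldehyde condenses with an N-terminal amine and loses water. The net gain is 58.042 − 18.011 = 40.031 Da, moving the ion by 40.031/z at charge z.

3. Let f be the fraction still modified at measurement. The reaction is reversible, but adducts can survive acidic LC-MS. The normal extraction window therefore sees only P(1 − f).

4. The heavy standard, at concentration S, never met the base and cannot correct for this loss. The light-to-heavy ratio is R = P(1 − f)/S, so P = RS/(1 − f).

5. With concentrations referred to the assay volume, turnover is Vmax/P = Vmax(1 − f)/(RS). The obvious formula, Vmax/(RS), overstates it by a factor of 1/(1 − f).

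6. The value of f cannot be calculated from the aldehyde content. Controlled evidence is limited to a few peptides at molar amine concentrations, and f may be small in dilute base. Search the full scans for the shifted ion, and confirm it by accurate mass, shifted b ions and unchanged y ions. Its area is only a guide, because the two forms may ionize differently.

7. The practical solution is to bring f close to zero. Add n-propylamine to the base solution at 7–9 mol% of the tripropylamine, leave it for 20 minutes at room temperature, and then introduce spare digest.

8. Process untreated-base and base-free portions in parallel. If the pretreated portion lacks the adduct and its ratio agrees with the base-free one, use that ratio in Vmax/(RS).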